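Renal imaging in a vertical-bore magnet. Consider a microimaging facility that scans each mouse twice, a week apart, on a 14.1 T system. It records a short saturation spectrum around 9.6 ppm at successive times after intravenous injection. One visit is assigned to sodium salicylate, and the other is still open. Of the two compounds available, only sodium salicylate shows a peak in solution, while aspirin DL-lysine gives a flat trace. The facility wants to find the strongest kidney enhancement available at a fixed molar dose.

It is tempting to regard the detected molecule as the best possible injection, since a precursor can yield at most one equivalent of it. That argument holds in a closed tube. In an animal, it also requires that the two compounds distribute alike.

Aspirin loses its acetyl group within minutes in blood and liver. With so brief a delay, delivery can dominate: its lysine salt can enhance mouse kidneys sooner and about three times as strongly as sodium salicylate. Weaker albumin binding is a possible, untested explanation. Changing the magnet does not remove this pharmacology, although it changes the absolute contrast.

Assign the open visit to fresh aspirin DL-lysine and randomize the order. After establishing tolerability, give 100 µL of 300 mM agent at each visit. Acquire spectra before injection and for at least an hour afterward, covering the maximum at 30–40 minutes. Correct for B0, calculate one minus the saturated-to-unsaturated signal ratio at +9.6 ppm, and subtract the preinjection value. Support for the threefold figure is slender, so let your paired differences decide.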